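Hot thiolate, meant to strip two methyl groups from a sulfur-bearing biaryl, can also expel a sulfur and close a ring. The product passes for the intended one because its NMR spectrum has the expected symmetry and lacks methyl signals.

In mass spectrometry, peptides can shed attached sugars, probably during spraying and drying, so smaller forms seem more abundant than they were. Both procedures supply energy for one task and accomplish another too.

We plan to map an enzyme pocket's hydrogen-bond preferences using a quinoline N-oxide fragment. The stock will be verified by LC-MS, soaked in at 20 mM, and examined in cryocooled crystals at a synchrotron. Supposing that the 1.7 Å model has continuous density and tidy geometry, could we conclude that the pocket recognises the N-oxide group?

This measurement also pours energy into a fragile molecule, which can yield a convincing relative.

| Treatment | Subject | Possible impostor |
|---|---|---|
| Hot thiolate | Biaryl | Closed ring |
| Heated spray | Sugar-bearing peptide | Trimmed peptide |
| X-rays, probably | Quinoline N-oxide | 2-Quinolone |

We could therefore credit the wrong group. The oxygen can migrate from nitrogen to carbon despite a pure stock, while the wrong model retains continuous density and restraints keep it tidy. Unlike the other changes, this one leaves mass unaltered.

Before concluding anything, calculate a simulated-annealing omit map, rule out a flipped pose, and see which atom bears oxygen. If migration looks plausible, refine each isomer and compare local difference peaks, since R-free cannot decide. Deposit the observed species, naming both the fragment added and the one modelled.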